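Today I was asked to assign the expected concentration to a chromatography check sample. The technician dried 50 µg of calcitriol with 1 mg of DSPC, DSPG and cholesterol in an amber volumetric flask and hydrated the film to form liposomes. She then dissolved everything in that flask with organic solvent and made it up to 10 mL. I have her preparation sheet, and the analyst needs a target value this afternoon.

I would normally divide input by volume, which fails if processing removes drug. After extrusion and dialysis, DSPC and cholesterol liposomes of either charge hold only about 2% of their calcitriol, although similar-looking DOPC ones hold about 60%. But this sample underwent neither step, and everything stayed in one flask. Any drug outside the membranes was dissolved along with the rest. I can therefore use the ordinary calculation without a retention factor. Dividing 50 µg by 10 mL gives 5 µg/mL, or 12 µM, which I will send to the analyst.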